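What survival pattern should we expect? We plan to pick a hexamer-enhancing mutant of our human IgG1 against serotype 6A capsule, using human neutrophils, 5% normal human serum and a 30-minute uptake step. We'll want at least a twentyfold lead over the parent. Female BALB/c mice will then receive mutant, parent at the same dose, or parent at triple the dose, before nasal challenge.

Best answer: Notice that your twentyfold criterion is earned with human complement, while survival will depend on the mouse's. A fold improvement has a denominator, and if the unimproved molecule gets along better with the new host, the improvement shrinks even though the engineered one works as well as ever.

On paper, tripling the parent should come nowhere near closing your gap. In practice, a parent that hardly moves the signal in human serum can roughly match its mutant in mice at three times the dose, while still losing at equal doses. Its stronger activity in mouse serum may be the reason. Only one antibody family supports this, so treat it as a plausible outcome for yours.

To avoid an inflated forecast, include the recipients' complement when you select. Just 2.5% BALB/c serum supports uptake by human neutrophils. Run parent and mutants in twofold steps from 8 µg/mL in both sera, each with its own control heated at 56°C for 30 minutes. Plot the unnormalized curves and choose on the mouse ones. If the parent catches up there, expect closer survival curves, and keep both parent groups.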